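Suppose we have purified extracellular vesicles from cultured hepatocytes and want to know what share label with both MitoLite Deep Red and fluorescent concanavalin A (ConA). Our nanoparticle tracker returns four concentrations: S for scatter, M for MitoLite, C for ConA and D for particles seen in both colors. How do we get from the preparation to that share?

Most people would add both dyes at once and calculate D/S. But a particle is counted only when its fluorescence clears a detection threshold.

Let p be M/S with MitoLite alone. With ConA present, M/S = rp, where r is retention. If detection losses are uniform and independent, D/S is roughly the true share multiplied by both channels' retentions. Different targets do not guarantee that r equals one: co-incubation can drive it near zero, taking D with it.

One tube cannot separate small p from small r. We therefore need single stains matched for volume, dye concentration and exposure:

r = (M/S with both dyes) / (M/S with MitoLite alone).

Calculate ConA retention likewise from C/S.

To keep r high, apply MitoLite alone in the dark at room temperature, provisionally for an hour. Then add ConA without washing and read at about two hours overall. If losses exceed replicate variation, extend the first stage or use less ConA. Support for this remedy is narrow, so verify r before reporting D/S, alongside D/M and D/C.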